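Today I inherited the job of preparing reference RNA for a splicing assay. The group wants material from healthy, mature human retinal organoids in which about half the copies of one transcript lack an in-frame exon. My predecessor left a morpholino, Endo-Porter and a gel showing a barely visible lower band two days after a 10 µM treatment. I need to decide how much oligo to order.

I'll order enough for four weekly doses at 10 µM. That gel was probably just early, because skipping in this tissue can climb for weeks. A month might bring a third after one dose and upwards of half with weekly dosing. Stronger treatment is my last resort, since toxicity sets in around 25 µM. Those estimates have slim support, so I'll track 100 × skipped / (skipped + full-length) weekly against same-age controls. If I'm short at week four, I'll try more time and another dose first.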